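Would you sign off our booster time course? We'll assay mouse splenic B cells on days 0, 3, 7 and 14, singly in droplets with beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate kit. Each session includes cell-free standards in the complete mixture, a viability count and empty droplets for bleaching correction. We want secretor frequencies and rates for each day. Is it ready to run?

Look at what your fluorescence controls have in common: none contains a cell. They can reveal harm done by light or reagents, but not harm that arises when living material and reagents act together. That kind can also change as the cells change.

Your standards and empty droplets should look fine while, with the kit present, roughly 10–60% of occupied droplets lose appreciable dye signal, probably to oxidation. The share depends on immunization and timing, so your curve could partly trace changes in fading.

It needs a live-cell control first, because those cells' IgG can't be measured. Add a kit-free run of the same cells on each day, and image every ten minutes throughout. Score percentage loss of whole-droplet intensity, from the first frame to the lowest later one, before looking at bead ratios. Derive your cutoff as the median plus three standard deviations of occupied, kit-free droplets. Report the flagged fraction daily, with IgG marked unmeasurable. The cells left over are skewed toward low lactate, so if many fade, build the IgG time course from the kit-free runs.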